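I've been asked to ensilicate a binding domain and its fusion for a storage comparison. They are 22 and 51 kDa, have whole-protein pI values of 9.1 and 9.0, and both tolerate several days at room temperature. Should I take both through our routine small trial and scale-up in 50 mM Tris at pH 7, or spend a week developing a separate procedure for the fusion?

Most people would worry about spoilage during two days of drying on the bench, but both proteins tolerate that long at room temperature.

More interesting is that two constructs would share one buffer, which can make the less suited one look hopeless. The repair enzyme APE1, for instance, seems unable to cut certain DNA lesions until its standard buffer is changed.

For that to happen here, one construct would have to lie outside the range that Tris serves. An acidic or near-neutral fusion can give no filterable powder despite its basic domain, probably through weak attraction to silica, and would send me to glycine at pH 7.4.

But my fusion's pI is 9.0 over its entire length. Both are just the kind of protein that Tris suits, so separate development is unwarranted. I'll follow the routine, using 1 mg/mL protein and prehydrolysed silica precursor at 1:50, then filter, wash and dry for 24–48 hours.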